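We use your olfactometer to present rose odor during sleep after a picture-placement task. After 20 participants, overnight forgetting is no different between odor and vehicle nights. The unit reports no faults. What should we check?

Check first that odor actually reaches the nose, and only on odor nights. A fault-free status doesn't establish what comes out at the mask. Set up exactly as you do overnight, with the full tubing and usual flow, and have an awake volunteer lie down and identify 20 randomized odor and vehicle trials, with valve sounds masked. They should be nearly perfect. Repeat after a night's worth of pulses, using a photoionization detector too if you can borrow one.

If the rose is faint, replace the odorant, measure flow at the mask, and look for leaks or tubing that kinks when someone turns over. Mouth breathing and blocked noses also reduce the dose. If the vehicle smells of rose, replace the downstream tubing and mask, and keep separate PTFE lines and bottles for each condition, because soft plastics hold odor.

Next, compare the valve logs with the scored EEG. The established procedure presents odor during slow-wave sleep early in the night, usually 30 seconds on and 30 seconds off to limit habituation. Count the pulses that landed in N3 and look for arousals. If many missed, wait for stable N3 before starting, and if they disturbed sleep, lower the concentration and keep airflow constant across switches.

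Confirm too that the same odor was presented during learning before both nights, since it can only cue memories it was paired with. Then look at forgetting on vehicle nights. If there is hardly any, or scores are near ceiling or chance, the task may be insensitive. For card-location tasks, training to about 60% correct is usual, and an interfering layout before retest can expose differences in memory stability.

If pictures are placed freely, training was lenient and the evening test gave no feedback, the odor may preserve people's own slightly wrong locations, which distance from the target can miss. Check, with nights pooled, whether morning placements lie closer to evening placements than to the targets. If so, compare that evening-to-morning distance between conditions as an exploratory score alongside accuracy.

If all of that passes, you may simply have too few participants. Twenty gives 80% power only for a within-person effect of about 0.66, and an effect of 0.4 needs around 50. See whether your confidence interval still includes a worthwhile benefit before changing the setup.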